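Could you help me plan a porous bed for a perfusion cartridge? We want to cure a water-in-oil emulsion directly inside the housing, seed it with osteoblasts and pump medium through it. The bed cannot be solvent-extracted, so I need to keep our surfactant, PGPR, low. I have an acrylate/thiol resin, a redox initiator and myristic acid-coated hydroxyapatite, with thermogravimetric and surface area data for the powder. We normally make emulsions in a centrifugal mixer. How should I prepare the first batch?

What matters most is to add the PGPR just before the last portion of water. Premixing it with the particles can prevent a stable emulsion, probably by altering their wetting. Adding a small dose to the finished emulsion preserves stability but can leave closed pores, which would block your flow. In between, the particles are thought to be anchored already, while the remaining water creates fresh interface for the surfactant.

1. Calculate coating coverage as the fractional mass loss at 200–600 °C divided by the product of the acid's molar mass and the powder's specific surface area. Aim for 17–38 µmol/m².
2. Use particles near 50 nm, sieved to remove aggregates, and a thin resin of about 6–7 cP.
3. Disperse initiator and 8.5 wt% particles in the monomers, without PGPR, in your centrifugal mixer at 2,500 rpm for 2.5 minutes.
4. Separately dilute PGPR, at 2.5 wt% of monomer, with an equal mass of thiol taken from the recipe's total.
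5. Measure enough 1% w/v aqueous calcium chloride to make about 68% of the total volume, and divide it into three portions. The salt limits Ostwald ripening.
6. Add the first two portions, shaking each in by hand in 25-second bursts. Centrifugal mixing may fail to emulsify this system.
7. Add the diluted PGPR.
8. Add the third portion, shake until uniform, fill the housing and cure.

Fracture a spare bed and look for windows between pores by electron microscopy. Confirm surface mineral with alizarin red, and test cells on unextracted foam. Expect modest interconnection, so measure flow too. More PGPR opens pores but shrinks them and slightly lowers viability, while fewer particles open them at some cost to attachment.

The timing evidence is qualitative, and results differ between labs. Before filling many cartridges, compare early, intermediate and final addition at one dose.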